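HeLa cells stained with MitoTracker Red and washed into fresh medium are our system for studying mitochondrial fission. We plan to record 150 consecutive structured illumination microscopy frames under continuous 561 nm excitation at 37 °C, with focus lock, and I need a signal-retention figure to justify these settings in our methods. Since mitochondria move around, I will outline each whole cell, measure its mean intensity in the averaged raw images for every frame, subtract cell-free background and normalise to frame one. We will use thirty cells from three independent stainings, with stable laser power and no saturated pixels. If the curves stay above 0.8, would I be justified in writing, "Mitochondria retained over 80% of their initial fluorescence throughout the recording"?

The proposed sentence concerns fluorescence in mitochondria, whereas the measurement covers the whole cell. The question is whether one reliably tracks the other.

Stable power, focus lock and unsaturated pixels remove the main instrumental errors. Averaging the raw images cancels the illumination pattern and avoids reconstruction scaling, while whole-cell outlines accommodate mitochondrial movement. At constant cell area, the curve therefore reports total cellular fluorescence.

That total tracks mitochondrial fluorescence only if the dye stays in place. MitoTracker Red accumulates according to membrane potential. Its chloromethyl forms can bind thiols, but binding need not be complete, and washing does not ensure that the remaining dye is anchored. Continuous excitation generates reactive oxygen species that can depolarise mitochondria and release unbound dye into the cytosol. Released dye still lies within the cell outline, and subtracting cell-free background does not remove it.

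For illustration, suppose mitochondria initially hold 90 of a cell's 100 fluorescence units. If they lose 10 to bleaching and 30 to the cytosol, the whole-cell curve reads 0.90, although mitochondrial retention is 50/90, or 56%. Such leakage is a risk rather than a certainty, but thirty cells would share the same bias. It also matters for justifying the settings, because the underlying photodamage can itself promote fission.

Whole-cell curves above 0.8 therefore would not justify the sentence. Instead, the mitochondria should be segmented afresh in every frame, using a method that retains dimming organelles, and their intensity measured in the same averaged raw images after subtracting nearby cytoplasmic background. The sentence should be used only if that curve, normalised to frame one, stays above 0.8.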